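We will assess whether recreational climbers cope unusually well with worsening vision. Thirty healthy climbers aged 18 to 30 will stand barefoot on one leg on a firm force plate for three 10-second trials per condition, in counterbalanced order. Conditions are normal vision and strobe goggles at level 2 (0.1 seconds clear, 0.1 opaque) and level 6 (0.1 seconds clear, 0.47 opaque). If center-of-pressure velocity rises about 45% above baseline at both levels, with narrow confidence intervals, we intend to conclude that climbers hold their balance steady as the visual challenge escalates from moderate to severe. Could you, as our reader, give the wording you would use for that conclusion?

The force plate records how fast the center of pressure moves under three goggle conditions. The proposed conclusion adds that the challenge to balance grows substantially between levels 2 and 6, and that climbers resist that growth. Even before examining those steps, I would question "steady" as a description of a 45% rise.

The measurement itself is reasonable. Ten-second trials are short, but three repeats in thirty people can support a within-person comparison, and counterbalancing spreads practice and fatigue across conditions. Narrow intervals would answer the objection that a large difference was missed, provided they include the interval for the paired difference between levels.

The weak link runs from goggle setting to useful vision. Clear time falls from 50% to about 18%, but postural control need not deteriorate in proportion. Vision stabilizes stance largely through continuous motion information, and both settings chop that into identical 0.1-second glimpses. Level 2 may already remove most of that benefit, while either setting still supplies enough snapshots for orientation. On a firm surface, foot, ankle and vestibular signals remain available throughout. Any healthy young adult might therefore show one step up in velocity followed by a plateau.

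Nothing in this design separates that explanation from climbing skill. There is no eyes-closed condition to show how much room for deterioration remains, and there are no non-climbers to show that these settings ordinarily produce different results. Greater precision would establish the plateau without explaining it.

I would write: "In recreational climbers, center-of-pressure velocity rose by about 45% at both strobe settings, with little additional change at the longer occlusion. This plateau may reflect similar disruption of useful vision at both settings and, without a comparison group, does not establish unusual resilience in climbers." I am confident that the stronger claim is unsupported, although the plateau's cause remains uncertain.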